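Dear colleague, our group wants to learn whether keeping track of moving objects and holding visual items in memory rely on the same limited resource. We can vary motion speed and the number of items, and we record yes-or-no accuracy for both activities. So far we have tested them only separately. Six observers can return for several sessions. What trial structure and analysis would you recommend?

The natural first attempt is to fill the memory delay with tracking. Avoid it here, because observers may protect the inner task at memory's expense. You could miss the tracking cost even with careful calibration and no preceding response.

Your priority is a matched time course. Begin with memory items and tracking cues on screen together for about 1.2 seconds. Withdraw both, leaving placeholders while the objects move. End with both probes visible, and only then announce which one, drawn at random, needs an answer.

Beforehand, spend about 100 trials per task bringing each observer to 70% correct. Baseline blocks should look identical, with one set ignored. Obtain around 250 responses in each of the four conditions, and fit each observer's logistic regression with task, load and their interaction. A task's cost is its drop in log odds from single to dual blocks.

Check for ceiling performance and individual disagreement, since the supporting evidence is modest. If just one task declines, investigate timing and priority. If both decline, encoding may be what they share.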